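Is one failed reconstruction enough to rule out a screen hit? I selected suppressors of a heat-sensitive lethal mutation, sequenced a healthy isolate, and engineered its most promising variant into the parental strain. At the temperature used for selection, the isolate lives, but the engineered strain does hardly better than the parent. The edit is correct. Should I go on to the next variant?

Try slightly less heat first. Your isolate may survive through this variant plus helpers elsewhere in its genome, so the variant alone could improve function without preventing death. Cool the parent in 0.5°C increments until survivors appear, then compare the parent, isolate and engineered strain side by side from that point up to the selection temperature. Even one increment may expose rescue, though the distance varies. Rescue confined to milder conditions means partial suppression. Move on only if none appears and undoing the variant in the isolate also changes nothing.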